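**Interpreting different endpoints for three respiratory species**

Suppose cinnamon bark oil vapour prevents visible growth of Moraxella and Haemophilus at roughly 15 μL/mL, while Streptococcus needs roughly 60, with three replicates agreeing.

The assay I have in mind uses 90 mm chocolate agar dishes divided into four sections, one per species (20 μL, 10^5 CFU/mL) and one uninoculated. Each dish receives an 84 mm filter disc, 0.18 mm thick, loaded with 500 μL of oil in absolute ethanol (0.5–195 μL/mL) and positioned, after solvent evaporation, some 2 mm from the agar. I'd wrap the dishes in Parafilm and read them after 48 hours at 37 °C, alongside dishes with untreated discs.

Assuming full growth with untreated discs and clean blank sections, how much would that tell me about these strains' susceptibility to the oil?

Let's imagine that these endpoints turn out to be wrong and ask what our controls could have missed. The untreated discs never meet ethanol, so the obvious candidate is solvent left in the paper, trapped by the Parafilm and adding to the inhibition.

We can size that up. Each disc receives at most 500 μL of ethanol, and a dish holds roughly 20 mL of agar. If none evaporated and all of it entered the agar, we would reach about 2.5%, which could matter. But we are spreading it over 55 cm² of thin paper, where it should dry within minutes. Even a generous 5% residue gives only about 0.1% in the agar, well below inhibitory levels. We also have a solvent check built in, because the lowest doses receive at least as much ethanol as the inhibitory ones, and the bacteria grow there. Ethanol is therefore an unlikely explanation.

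Could we instead lose the active material during drying? Cinnamaldehyde boils near 250 °C, against 78 °C for ethanol, so a short, consistent drying step should leave most of it behind. Some lighter components will escape, but all three species share a disc, an atmosphere and a medium, so that loss is unlikely to create a fourfold gap between them.

We can therefore take the result as showing that the vapour inhibits all three strains, and that the Moraxella and Haemophilus strains are roughly four times more susceptible than the Streptococcus under these conditions, within the resolution of our dose steps. The values of 15 and 60 μL/mL describe the loading solution, corresponding to about 7.5 and 30 μL of oil per dish. We should report them that way, as endpoints for visible growth in this setup, since we have not measured airborne concentration or killing.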